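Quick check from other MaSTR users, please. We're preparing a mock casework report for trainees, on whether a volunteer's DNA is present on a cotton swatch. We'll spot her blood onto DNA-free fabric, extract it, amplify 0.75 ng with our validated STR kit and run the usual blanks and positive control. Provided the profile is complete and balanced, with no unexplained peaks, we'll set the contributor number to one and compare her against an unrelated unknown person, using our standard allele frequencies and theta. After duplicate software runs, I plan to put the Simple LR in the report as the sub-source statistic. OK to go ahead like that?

One volunteer's blood on DNA-free fabric, amplified at 0.75 ng, should give about as unambiguous a profile as STR typing offers. Dropout or an unnoticed second donor could undermine a contributor number of one, but the plan proceeds only with a complete, balanced profile and no unexplained peaks, and the blanks and positive control cover contamination and amplification failure.

The point I need to think through is the label on the statistic. Probabilistic genotyping was built for mixtures, where asking whether someone is a particular component differs from asking whether she is any of the contributors. A ratio tied to one component is a sub-sub-source figure, and moving to sub-source means accounting for the possible assignments of people to components. That could make reporting a simple ratio misleading for a mixture. With one contributor, however, there is only one assignment, so the two levels coincide and no correction is missing.

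The population calculation assumes that the alternative donor is unrelated and drawn from a population reasonably described by the allele frequencies, with theta allowing for shared ancestry. That matches the stated comparison. A sibling would give a different number, but nothing in this exercise proposes one. Likewise, the report asks whose DNA is present, so the ratio is not being stretched to establish the body fluid or how it reached the cotton.

Sampling variation in the software matters most when many genotype combinations compete to explain the peaks. Here essentially all the weight should fall on one genotype at each locus, leaving a ratio close to the reciprocal of the theta-adjusted match probability. I would expect the duplicate runs to agree closely, and they already provide a way to notice if they do not. Modelling an extra contributor would only introduce a person for whom there is no evidence.

Yes, I would go ahead as planned and report the Simple LR as the sub-source statistic for the volunteer versus an unrelated unknown person.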